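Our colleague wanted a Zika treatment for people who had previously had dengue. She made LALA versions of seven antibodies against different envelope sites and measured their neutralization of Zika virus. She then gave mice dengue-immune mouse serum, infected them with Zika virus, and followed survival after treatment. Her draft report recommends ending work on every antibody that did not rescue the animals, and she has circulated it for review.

Repeat the selection with dengue-immune human sera before ending work on any antibody. Rescue probably depends in part on competition with whatever is enhancing infection, and her mice carried a different mixture of antibodies from the one patients will have. Her rejections may reflect that mixture.

She should keep at least two primary-dengue donors separate and find the dilution at which each serum most increases Zika infection of K562 cells. After preincubating virus with that dilution, she should add each candidate before the cells. Infection at 48 hours, expressed as a fraction of the serum-only value, measures suppression of the relevant enhancer. Her neutralization titers omit this competition and may misorder antibodies that bind different sites.

Next she should establish an animal dose for each serum and retest all seven, including an irrelevant LALA antibody, a protective reference and a nonimmune-serum group. Those outcomes should decide what is dropped, with her existing data helping to rank the remainder.

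This advice extrapolates from sparse dengue evidence. Plotting suppression against survival for each donor will show whether the culture assay is informative for Zika.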